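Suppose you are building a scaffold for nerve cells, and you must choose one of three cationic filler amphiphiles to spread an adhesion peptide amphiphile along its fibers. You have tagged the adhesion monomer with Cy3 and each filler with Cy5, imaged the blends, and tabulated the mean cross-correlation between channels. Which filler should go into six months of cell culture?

That choice rests on a mixing order, and your table cannot yet supply one. Trading the dyes between partners can alter both the average correlation and its distribution, even with 5 mol% label far from the β-sheet segment. Using the same colors throughout need not cancel this. Nobody has established a general size or direction for the bias, so image every blend with the colors reversed too. If the order changes, or the shift rivals the gaps between fillers, the pictures cannot choose for you.

Let unlabeled material decide. Titrate to the circular dichroism plateau near 220 nm, vary composition at constant total concentration, and calculate θmix − [xθA + (1 − x)θB], using the pure signals and A's mole fraction x. A departure beyond replicate error suggests mixing. Zero suggests segregation, provided the pure signals differ.

Then dilute equimolar blends and pure fibers 100-fold into D2O, confirm that fibers survive, and track each monomer's deuteration by mass spectrometry. Well-mixed partners approach similar kinetics. Take forward the filler that both measurements favor.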